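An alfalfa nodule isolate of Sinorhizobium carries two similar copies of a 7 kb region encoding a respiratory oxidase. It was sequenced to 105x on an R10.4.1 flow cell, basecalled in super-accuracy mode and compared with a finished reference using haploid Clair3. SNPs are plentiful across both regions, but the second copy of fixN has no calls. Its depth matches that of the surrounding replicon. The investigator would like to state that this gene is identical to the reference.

**Question 1. How do data like these come about?**

A gene ends up with full depth and no calls in two ways. It may truly match the reference. Alternatively, its pileup may blend reads from both copies. An aligner puts each read where it scores best, and when a long repeat carries many variants, that can be the wrong copy. The true allele is diluted, and a haploid caller may emit nothing. Because reads can move in both directions, depth need not change. Adjacent SNPs may still be called correctly.

**Question 2. How can the investigator tell which happened?**

Begin by mapping the repeats. Run `nucmer --maxmatch --nosimplify` with the reference as both inputs, then `show-coords -rTH -I 60`. Remove each region's match to itself and merge what is left. Tally variants in 100 bp windows, including uncalled pileup differences, and mark repeats that exceed the genomic background.

Next, read the base counts through both copies. An identical gene should show almost nothing but reference bases. Two substantial alleles, well above the error level in single-copy DNA, suggest misplacement, especially when one matches the partner copy.

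Then call again with Medaka, choosing the model that fits the basecaller. It can find SNPs that Clair3 and most other callers miss in this setting, although support for that advantage is narrow. Check its calls as described below.

**Question 3. What evidence settles the claim?**

The deciding evidence is sequence whose origin is certain. Select reads that continue well into unique DNA, ideally on both sides, or use a de novo assembly that spans each region. Count the qualifying reads, since a good average length does not guarantee them. Verify that the mixtures clear, then align each consensus to the reference. Mixtures that survive raise the possibility of additional copies or an impure culture.

Claim identity only if the second copy's own consensus matches across fixN. Without such evidence, report "no variants called; sequence unresolved in a variant-dense repeat."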